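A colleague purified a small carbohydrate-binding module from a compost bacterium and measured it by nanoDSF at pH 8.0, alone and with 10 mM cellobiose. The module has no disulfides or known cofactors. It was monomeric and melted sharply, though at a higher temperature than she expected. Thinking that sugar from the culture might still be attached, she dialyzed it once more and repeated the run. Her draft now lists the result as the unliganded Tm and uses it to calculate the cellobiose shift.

The draft considers carbohydrate as the only possible passenger, but stray metal also needs testing. A protein needs no dedicated site to catch zinc on surface histidines and carboxylates. Metal bound to the folded state raises Tm, and ordinary dialysis may leave it in place. Neither monomeric elution nor a sharp melt rules this out.

The missing experiment is a comparison of untreated and Chelex-treated samples. She should set aside half the protein, along with some buffer and cellobiose. Fresh resin is alkaline, so she should wash it and equilibrate it in assay buffer until the pH is steady. The remaining protein, buffer and cellobiose then each get their own hour of gentle mixing with about 50 mg of resin per mL. Treating the sugar is essential, as just 0.1 mol% contamination would add 10 µM metal to her assay.

Once the resin is removed, she should work in metal-free plastic and verify pH and protein concentration. She should then melt both sets, with and without cellobiose, in triplicate at equal concentration and heating rate, covering every pH she intends to publish.

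Tm(untreated) − Tm(treated) gives the effect of treatment. If that clearly exceeds the scatter, three checks should follow. About 1 mM EDTA should give a similar Tm, another round of resin should lower it no further, and about one equivalent of the suspected metal should raise it again. The last check helps separate metal removal from damage. ICP-MS can show which metal was present.

The revised draft should state the treatment, use the treated baseline, and give the shift as Tm(treated, with cellobiose) − Tm(treated, alone). A shift that persists supports metal-independent binding.

How often stray metal explains a high Tm is unknown, and her module may simply be stable. Chelation also leaves any bound sugar in place. Finally, some such modules have a structural calcium site, and if hers proves to have one, the stripped form should not be called native.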